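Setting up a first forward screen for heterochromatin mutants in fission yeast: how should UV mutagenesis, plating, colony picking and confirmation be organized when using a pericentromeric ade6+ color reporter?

Mutagenize a uniformly red otr1R::ade6+ strain, screen for colonies matching a clr4Δ control, and confirm with an independent readout. Ideally, start with a strain also carrying imr1R::ura4+. Parent and control need the same endogenous ade6 allele, because clr4Δ tends to be nearly white with ade6-m210 but pink or light pink with ade6-DN/N. Shades vary between labs, so check yours first.

1. Run a kill curve on plated log-phase cells at 254 nm, spanning roughly 0 to 300 J/m² with lids off. Choose a dose giving 20 to 50% survival.
2. Plate on low-adenine yeast extract agar for about 300 survivors per plate, aiming for 20,000 to 50,000 overall. Use several independent cultures and include unirradiated plates to measure background.
3. Irradiate, grow for four or five days at 30 °C, and refrigerate for two days to deepen the color. Use 25 °C with replicas at 36 °C if you want conditional alleles.
4. Pick colonies matching clr4Δ, plus darker pink and sectored ones for partial defects. With ade6-DN/N, whiter does not mean greater heterochromatin loss, so collect near-whites separately only if you also want noncanonical regulators, such as chaperones or transcription machinery. Restreak twice beside the controls, and freeze those that repeat. Check microscopically for budding contaminants.
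5. Test for 5-FOA sensitivity if you have ura4+, and measure dg/dh transcripts by RT-qPCR. This removes reporter-specific changes and colonies that are white because an upstream adenine gene is mutated or silenced.
6. Backcross two or three times, looking for 2:2 segregation, then sequence pooled mutant segregants alongside the parent. Confirm candidates by rescue or by remaking the mutation.

Pilot ten plates first, and reserve one yeast extract lot, because adenine content varies.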